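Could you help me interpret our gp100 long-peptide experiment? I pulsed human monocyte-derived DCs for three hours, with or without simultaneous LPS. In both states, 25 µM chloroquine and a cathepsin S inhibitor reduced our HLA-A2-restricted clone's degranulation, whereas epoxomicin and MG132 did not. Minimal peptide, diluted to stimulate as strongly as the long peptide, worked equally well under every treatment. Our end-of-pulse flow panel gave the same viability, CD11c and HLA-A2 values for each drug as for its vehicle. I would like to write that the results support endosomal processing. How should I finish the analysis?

A T cell response depends both on how much epitope a dendritic cell generates and on how much MHC-I is available to display it. That becomes a problem when a drug lowers surface MHC-I, as chloroquine can, because abundant control peptide may conceal the loss. Your HLA-A2 values were unchanged at the end of the actual treatment, and the diluted peptide agrees. You can therefore read the inhibition in the ordinary way.

1. Subtract the matching no-antigen background from each degranulation value, keeping donors and LPS conditions separate.

2. Calculate percent inhibition as 100 × (1 − corrected response with drug / corrected response with vehicle). Average replicate wells within each donor, then plot the donors individually.

3. Put the HLA-A2, viability and minimal-peptide results beside that plot. Express HLA-A2 as background-subtracted fluorescence with drug divided by that with vehicle. Your existing files are enough for this.

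4. Interpret the panel within each activation state. Simultaneous TLR4 stimulation can make an antigen's presentation proteasome-dependent, but neither proteasome inhibitor reduced your response in either state. Sensitivity to chloroquine and cathepsin S inhibition points to acidic endosomal compartments in both.

5. State the interval between washout and readout, since reversible inhibition can fade during coculture. Epoxomicin binds irreversibly, which makes its agreement with MG132 reassuring.

6. Write the conclusion you intended: "With and without LPS, presentation was sensitive to chloroquine and cathepsin S inhibition while surface HLA-A2 was preserved, supporting endosomal processing."

Keep that claim to this long peptide in these cells, since another antigen or uptake receptor may behave differently. The chloroquine result belongs in your main figure as evidence for the route, and it needs no correction or repeat experiment on account of MHC-I.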